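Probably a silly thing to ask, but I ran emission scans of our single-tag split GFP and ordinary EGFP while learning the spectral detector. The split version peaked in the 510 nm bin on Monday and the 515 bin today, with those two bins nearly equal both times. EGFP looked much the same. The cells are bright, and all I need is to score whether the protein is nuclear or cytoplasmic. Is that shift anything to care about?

No, that shift is nothing to care about. GFP has a fairly broad emission peak near 510 nm, and when two neighboring bins are nearly equal, a little noise decides which comes out on top. Your EGFP looking much the same confirms that the split version is behaving normally.

For the scoring, you can drop the spectral scans and use an ordinary GFP channel:

1. Excite at 488 nm and collect at about 500 to 550 nm, with the pinhole at 1 Airy unit and no saturated pixels.

2. Add a nuclear stain such as Hoechst, imaged sequentially, and focus through the middle of the nucleus so that cytoplasm above or below it does not confuse the call.

3. Score cells as nuclear, cytoplasmic or both, using the same criteria throughout. For borderline cases, compare mean nuclear and cytoplasmic intensities after subtracting background.

If your EGFP is unfused, those cells make a handy reference for the "both" category, because free EGFP spreads through the nucleus and cytoplasm.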